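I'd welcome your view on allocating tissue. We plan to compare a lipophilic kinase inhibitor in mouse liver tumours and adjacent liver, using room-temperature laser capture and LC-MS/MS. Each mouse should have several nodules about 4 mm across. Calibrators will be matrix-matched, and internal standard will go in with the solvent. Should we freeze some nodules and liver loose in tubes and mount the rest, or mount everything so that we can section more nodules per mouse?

Think about which parts of the procedure your calibration actually covers. It starts at the extraction tube, with compound that was pipetted in. Losses further upstream, or a failure to free compound held within a specimen, leave such a calibration looking perfect. When the specimens are of different kinds, those losses can create a contrast or conceal one.

Tumour and liver could easily differ in this way. Microdissection can under-read a drug so unevenly in lung and its lesions that their ranking flips, probably owing to instability or incomplete extraction. For your tissues that is only a suspicion, and I can't give you the direction. Worse recovery from tumour would mimic poor delivery, while worse recovery from liver would mimic targeting. Sectioning extra nodules would expose neither.

Take the first option, and use the loose tissue for conventional homogenates that anchor each tissue type in each mouse. Trim the liver off those nodules before freezing. Divide each microdissected concentration by its matching homogenate value, then calculate a geometric mean and confidence interval separately for tumour and liver. If the two factors match closely, your raw ratio stands. Otherwise, multiply the tumour-to-liver ratio by the liver factor over the tumour factor, propagating both uncertainties.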